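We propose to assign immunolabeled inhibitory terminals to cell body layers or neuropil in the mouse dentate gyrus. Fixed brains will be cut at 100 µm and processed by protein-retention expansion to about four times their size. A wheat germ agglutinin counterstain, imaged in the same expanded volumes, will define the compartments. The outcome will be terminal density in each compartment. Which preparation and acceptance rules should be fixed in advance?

Pilot a streptavidin-anchored counterstain beside the routine one before committing the cohort. Standard anchoring preserves wheat germ agglutinin (WGA) signal poorly in expanded mouse brain, so well-retained antibodies could leave us with countable terminals and no compartments to assign them to. The streptavidin version is brighter, but the size of the benefit is not established and experience differs across labs.

For that version, mildly permeabilized tissue spends 20 hours at room temperature in 16.7 µg/mL biotinylated WGA. It is washed, held for another 20 hours at room temperature in 20 µg/mL streptavidin acrylamide, and washed again. Solutions must contain no free biotin, which would block readout. After Acryloyl-X treatment, gelation, digestion and washing, the gel is incubated overnight in 6 µg/mL ATTO643 biotin, washed and expanded.

A third neighboring section undergoes the same process with the lectin omitted, to measure background. Acquisition settings are held constant.

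The routine counterstain is accepted if it delineates the compartments. Weak signal from both counterstains prompts a check of staining and penetration in ungelled tissue. If the routine one is too weak and the streptavidin version is clearly above it and background, the cohort receives the streptavidin version.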